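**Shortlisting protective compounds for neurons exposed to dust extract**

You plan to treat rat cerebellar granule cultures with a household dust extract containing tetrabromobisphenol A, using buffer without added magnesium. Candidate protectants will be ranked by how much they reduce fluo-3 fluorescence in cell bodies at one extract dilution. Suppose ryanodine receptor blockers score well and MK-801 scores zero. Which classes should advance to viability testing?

A quick ranking could discard NMDA antagonists that are stopping real calcium entry. Pure tetrabromobisphenol A at 7.5–10 µM drives NMDA receptor-dependent influx that somatic imaging misses and store blockers leave running. An extract may do likewise.

Test several dilutions, and measure ⁴⁵Ca uptake wherever MK-801 scores zero. Because the blockers shift basal uptake themselves, subtract from each extract well an extract-free control given the same pretreatment. If MK-801 lowers this corrected uptake or the somatic rise at any dilution, advance NMDA antagonists alongside the store blockers.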